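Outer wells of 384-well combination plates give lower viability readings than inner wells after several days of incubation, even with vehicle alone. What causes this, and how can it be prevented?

This is almost certainly evaporation. Outer wells lose water fastest, concentrating salts and drugs, and a few microlitres matter in a 40 µL well. Temperature gradients also contribute, both by making cells settle unevenly after seeding and by altering the readout chemistry.

For the next run, I would do the following:

- Fill the outer two rows and columns with 80 to 100 µL of sterile PBS or medium, leaving 240 assay wells. A single ring leaves 308 and may suffice for mild effects.
- Use 50 to 60 µL per assay well, provided there is room for detection reagent.
- Keep the incubator water pan full and use a rarely opened incubator, or put plates in a vented box with sterile wet towels. If you need every well, try low-evaporation lids or gas-permeable seals with low water loss.
- Leave freshly seeded plates level at room temperature for 30 to 60 minutes, then incubate them unstacked.
- For CellTiter-Glo, equilibrate plates and reagent to room temperature for about 30 minutes, since luciferase is temperature sensitive.

To distinguish the causes, seed two vehicle-only plates, reading one after attachment and the other at your usual endpoint. An effect that grows over time, with lower volumes in the corners, indicates evaporation. One present from the start suggests seeding or readout temperature, while stripes suggest the dispenser. Aim for edge wells within about 10% of the centre and a CV below 10%.

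Scatter vehicle controls across the plate and randomise dose positions, or at least change the layout between replicates. This matters especially for combinations, because single-agent wells often lie along the edge and their bias carries into every synergy score.

If the effect persists, shorten the incubation or move to the inner wells of 96-well plates. Existing data can be spatially corrected using distributed controls, but avoid B-scores on ordered dose matrices, as they remove real drug effects too.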